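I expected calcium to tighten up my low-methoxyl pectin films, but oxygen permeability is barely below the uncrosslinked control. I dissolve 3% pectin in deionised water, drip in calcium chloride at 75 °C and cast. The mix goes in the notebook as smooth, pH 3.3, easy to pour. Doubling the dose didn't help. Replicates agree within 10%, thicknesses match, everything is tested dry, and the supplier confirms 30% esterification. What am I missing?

My first suspect is the pH, which calcium chloride itself lowers. Pectin's apparent pKa is around 3.5, so at 3.3 roughly half or more of its acid groups are protonated and bind calcium poorly, and extra chloride only pushes the pH lower. Return to your original calcium dose, but supply it as weakly basic calcium propionate or acetate, aiming for pH 4.4 to 5. Use 1.68 g of propionate or 1.59 g of acetate monohydrate per gram of anhydrous chloride. This doesn't improve every pectin film, so check against a chloride control.

Alternatively, bring the cool solution to pH 4.5 to 5 with dilute NaOH, then heat briefly and add calcium, starting near 10 mg of calcium ion per gram of pectin. Avoid overshooting or holding it hot, because pectin chains cleave as the pH rises. Either way, expect thickening, and use warm plates.

The other likely explanation is your dry test. Dry pectin is already a tightly hydrogen-bonded oxygen barrier, so even good crosslinking may add little. Calcium also restrains swelling, so a benefit may show in humid conditions.

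To tell these apart, soak pieces of your calcium film and control in deionised water for an hour. If both disintegrate, crosslinking is poor. If the calcium film stays intact, compare permeability at 50 and 75% RH, using a control at matching pH.

Should the adjusted mix gel before you can pour it, cast without calcium, dip the dried film in 2% calcium chloride for a couple of minutes, rinse and redry under restraint. If dry permeability is still too high, try reducing any plasticiser or adding about 5% montmorillonite on pectin weight.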